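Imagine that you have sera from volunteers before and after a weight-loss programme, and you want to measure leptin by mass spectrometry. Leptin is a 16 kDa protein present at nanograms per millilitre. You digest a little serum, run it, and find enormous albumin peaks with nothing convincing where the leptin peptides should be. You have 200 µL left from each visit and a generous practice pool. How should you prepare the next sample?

We can use acetonitrile to precipitate the abundant proteins while many small ones, up to about 30 kDa, stay dissolved. Whether that works depends heavily on what you dilute the serum with.

Your training tells you to reach for buffer. Reach for pure water. Salt lowers the solvent percentage at which small proteins precipitate, so with phosphate or PBS they can accompany albumin into the pellet. Be wary of other buffers as well.

You may also feel that 50% solvent would be kinder. However, the major proteins are only starting to come down there, and you need about 60%. Going to 80% buys no further depletion. Should you add urea to free anything bound to albumin? No, because acetonitrile already loosens protein structure, and urea may stop albumin from precipitating.

At the bench, take 50 µL of serum, add 50 µL of water, and mix in 150 µL of acetonitrile. Give it ten minutes in a sonic bath at 20 °C, then ten minutes at 12,000 × g. Draw off the supernatant and dry it under vacuum, ready for digestion. Expect around 20 µg of protein. For levels near 1 ng/mL, plan on doubling all volumes and adding size exclusion.

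Now, the evidence about salt is only qualitative, and nothing guarantees that leptin will cooperate. Use your pool to try 45, 50, 55, 60, 65 and 70%, calculating solvent as aqueous volume times f/(1 − f), where f is the final fraction. Follow albumin by gel staining and leptin by immunoblot, in both liquid and pellet. Take the lowest percentage that separates them. If they never separate, add more water, since serum is salty itself.

Lastly, compare intact leptin spiked before and after precipitation to measure recovery, and run replicates for precision. A labelled peptide added later cannot account for protein you have already thrown away.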